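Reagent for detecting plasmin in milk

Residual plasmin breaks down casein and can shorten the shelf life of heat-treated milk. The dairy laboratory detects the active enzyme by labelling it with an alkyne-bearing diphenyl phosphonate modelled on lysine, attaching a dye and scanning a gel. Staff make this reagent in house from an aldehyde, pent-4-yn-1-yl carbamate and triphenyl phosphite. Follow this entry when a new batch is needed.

1. Select 5-azidopentanal, which should condense in about 60–70% yield. Mono-Boc aminopentanal cyclises, and doubling the Boc protection still wastes at least 95% of the aldehyde.
2. Make its precursor by heating 5-bromopentan-1-ol with aqueous sodium azide for 18 hours at 80 °C. Extract into ether and wash out azide salts, which are hazardous with acid, copper or dichloromethane. Work small and shielded, without distillation, because organic azides can explode.
3. Apply Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature, to form the aldehyde.
4. Combine the three components with catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. Omit reductants, which encourage cycloaddition. Other phosphites may need different conditions.
5. Release the amine using polymer-supported triphenylphosphine in THF for about 72 hours, with water to complete hydrolysis. The resin simply filters off.
6. Check by infrared that no azide remains, and by NMR and mass spectrometry that the alkyne and esters survive. Set batch sizes from your own pilot, as yield precedent is sparse.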